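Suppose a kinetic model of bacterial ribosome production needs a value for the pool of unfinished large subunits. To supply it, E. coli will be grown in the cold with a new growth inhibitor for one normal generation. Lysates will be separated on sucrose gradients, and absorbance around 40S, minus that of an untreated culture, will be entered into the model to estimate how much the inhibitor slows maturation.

The calculation assumes that the extra material is precursor. Yet vancomycin, a cell-wall drug, also yields a particle there, of unknown identity, on evidence confined to one condition at 15°C. Subtracting an untreated profile cannot correct for this.

Profile solvent and a cell-wall antibiotic alongside the inhibitor, early and after one untreated doubling, matching multiples of the minimum inhibitory concentration. Examine candidate fractions for unprocessed 23S rRNA and missing late proteins, and follow labeled particles into mature subunits after washout. Those tests might not exclude vancomycin's particle, so fit the model only when the control comparison also supports the assignment.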